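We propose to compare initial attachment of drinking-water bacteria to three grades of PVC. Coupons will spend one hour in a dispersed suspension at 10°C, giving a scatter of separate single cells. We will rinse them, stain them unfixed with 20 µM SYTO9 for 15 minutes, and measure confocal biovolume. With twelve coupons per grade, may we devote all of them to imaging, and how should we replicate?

The allocation depends on whether an externally applied stain can reach everything being measured, since buried material tends to be scored as missing. In established pipe biofilms, even sparse ones, clusters can fluoresce only on their outsides, probably because dye is held back. Biovolume may then overlook severalfold growth, and part of each coupon must go to cell counts or ATP.

For that to happen, however, some cells must lie beneath others or deep in matrix. Yours will sit singly, each bathed in stain, so there is no cluster interior to miss.

I support imaging every coupon. Run four independently prepared suspensions with three coupons per grade in each, choose fields at random, and compare coupon means with suspension as a blocking factor.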